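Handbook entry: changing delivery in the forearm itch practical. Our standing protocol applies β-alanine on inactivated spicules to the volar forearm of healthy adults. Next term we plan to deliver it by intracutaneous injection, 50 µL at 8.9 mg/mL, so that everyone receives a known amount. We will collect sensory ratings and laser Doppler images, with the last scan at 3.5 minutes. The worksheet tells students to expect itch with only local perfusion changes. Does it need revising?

The expectation stands. A change of route matters with cowhage, whose spicules dilate vessels over about 1 cm² while its injected extract flares over about ten times that area. This practical uses β-alanine, which produces no widespread flare by either route in healthy adult forearm skin at this injected dose and over this period.

1. Prepare the 8.9 mg/mL (100 mM) solution in sterile synthetic interstitial fluid at pH 7.4. Label it clearly, since solutions for soaking spicules can be much stronger.
2. Mark separate volar forearm sites for β-alanine, vehicle and histamine. Vehicle shows what the injection itself does, and histamine confirms that the imager can detect flare.
3. Take a baseline scan of each site so that increases are measured against that skin's resting flow. A 4.5 × 4.8 cm field scanned from 30 cm is a serviceable arrangement.
4. Have a trained operator inject 50 µL intracutaneously at each site, leaving 10 minutes between injections so that each is rated separately.
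5. Collect itch and pain on separate 0–10 scales every 10 seconds for 6 minutes. About four in five people feel mild itch and about two in three feel mild pain, so a single discomfort score would mix the two.
6. Repeat the scan at 1.5 and 3.5 minutes. These times fall within the period over which this dose leaves the surrounding skin free of widespread flare.
7. Measure the area of raised perfusion, taking about 1 cm² as a first guide to widespread flare. Look at borderline images, because a local response can run slightly over that size.
8. Review each trial's ratings and scans before recording it as itch without flare. Some volunteers will not itch.

Go ahead with the injections, and leave the worksheet's prediction as it is.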